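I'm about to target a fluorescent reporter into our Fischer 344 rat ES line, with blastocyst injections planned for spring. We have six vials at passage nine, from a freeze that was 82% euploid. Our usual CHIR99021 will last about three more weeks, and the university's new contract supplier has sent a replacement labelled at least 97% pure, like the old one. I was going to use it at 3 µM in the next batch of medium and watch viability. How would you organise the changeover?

Karyotype cells grown side by side in the two products before the replacement touches your working stock. With a different supplier's CHIR99021, the aneuploid share of a rat ES culture can double, or worse, in about a week. Viability can stay normal throughout, and neither low passage number nor a matching purity label guarantees safety. This rests on limited evidence, and your replacement may be fine, but you need chromosome counts to find out.

Set aside old compound for the control today, and reorder if it won't also cover any ongoing cultures. Write down the minimum euploidy you require for injection and the largest decline you would tolerate.

Thaw one vial and divide it between two media, identical apart from the inhibitor's source, both at 3 µM. If you can spare a second vial, use it as an independent repeat. Leave the others frozen. Passage about every 48 hours, at least three times.

Next, have someone who doesn't know which culture is which score G-banded metaphases and list the chromosomes affected. Ask for about 55 per culture, which gives around an 80% chance of detecting a 25-point decline. A routine twenty-cell report catches only gross damage.

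Subtract the new product's euploid fraction from the old one's. With p for each fraction and n for each metaphase count, the approximate 95% interval is that difference ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].

Change over only if the new culture reaches your minimum and the interval's upper end lies below your tolerated decline. If the interval straddles that limit, count more spreads. If the product fails, discard the exposed cells, ask purchasing for the original, and restart from an untouched vial.

Whichever product you use, log its supplier and lot beside every karyotype, base your clone numbers on the new counts, and karyotype the reporter clones before the spring injections.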